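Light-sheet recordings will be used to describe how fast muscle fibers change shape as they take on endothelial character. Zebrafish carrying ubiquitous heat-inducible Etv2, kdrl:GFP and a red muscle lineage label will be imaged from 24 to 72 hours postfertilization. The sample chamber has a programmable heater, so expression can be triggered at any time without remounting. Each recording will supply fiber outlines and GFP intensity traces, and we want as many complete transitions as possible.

Most people would program a pulse every 12 hours to keep the fibers bright throughout the movie. However, Etv2 acts only briefly in development, and four such pulses should leave essentially no ectopic GFP by the last frame, although the reporter is its own target. One pulse should leave a clear population.

The main recordings will therefore follow a single 30-minute step to 38.5°C at 24 hours, verified with a probe beside the specimen. Fibers are responsive at roughly 22 to 30 hours, so later heating adds risk without recruiting more.

Because support for the repetition effect is qualitative, we will check one, two and four pulses in this chamber, with identical start times, end times and illumination. Siblings lacking inducible Etv2 will undergo each program. We will classify every trace as persistent, fading or ending in fragmentation, and log native vessel intensity and cardiac edema. Schedules will not be pooled.

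Any later movies of human cultures will include multiday continuous induction, with and without withdrawal, since sustained ETV2 can convert those cells.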